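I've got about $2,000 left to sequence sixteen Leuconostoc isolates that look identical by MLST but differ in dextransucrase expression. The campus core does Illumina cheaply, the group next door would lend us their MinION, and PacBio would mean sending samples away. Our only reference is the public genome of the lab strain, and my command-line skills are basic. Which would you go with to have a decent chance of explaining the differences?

I'd borrow the MinION and add cheap Illumina reads from the core. Likely causes include insertion sequences near the promoter, plasmid loss and differences among repetitive dextransucrase genes, all easy to miss by mapping short reads to one reference.

- Sequence all sixteen plus your own lab strain stock on one R10.4.1 flow cell with rapid barcoding, aiming for 50-fold coverage. Allow roughly $1,000 to $1,500, and ask about sharing the neighbors' kit. Use unamplified DNA and keep the raw POD5 files so you can call methylation later.
- Spend the remainder on Illumina to polish small errors, getting a quote first. If money is short, current nanopore data alone are usually adequate, with Sanger confirmation of candidates.
- Grow cells on glucose, since sucrose produces dextran that fouls DNA preps, and lyse gently with lysozyme and mutanolysin.
- Assemble and annotate with the bacterial genome workflow in EPI2ME, or use Galaxy. Neither needs the command line.

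If nobody next door can guide your first run, a commercial nanopore service at roughly $100 per assembled genome is the better choice. PacBio is excellent too if a quote including assembly fits.

Compare high and low expressers directly, starting with gene copy number, promoters and nearby regulators, then genome-wide differences. A less likely cause is promoter methylation, which can alter transcription and differ within a sequence type because restriction-modification systems are often mobile. If one such system tracks with expression, get help checking for a methylated site just upstream of the gene. Sixteen isolates will give you candidates rather than statistical proof, so confirm the expression ranking at matched sucrose concentration, pH and growth phase before spending anything.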